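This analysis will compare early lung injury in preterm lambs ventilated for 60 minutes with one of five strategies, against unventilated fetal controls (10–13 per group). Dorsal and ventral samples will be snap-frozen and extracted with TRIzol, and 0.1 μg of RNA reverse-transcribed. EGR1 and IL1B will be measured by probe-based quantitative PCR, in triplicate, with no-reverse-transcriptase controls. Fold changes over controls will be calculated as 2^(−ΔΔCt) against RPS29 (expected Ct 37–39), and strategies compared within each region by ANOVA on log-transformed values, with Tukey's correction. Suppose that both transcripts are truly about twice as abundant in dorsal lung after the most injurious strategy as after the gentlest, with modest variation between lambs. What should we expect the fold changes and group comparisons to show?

We should expect widely scattered fold changes, and the true twofold difference may well fail to reach significance. RPS29, at Ct 37–39, is too close to the detection limit to serve as the reference.

Such values usually represent only a few template molecules per well. Chance sampling alone can move replicates by a cycle or so, and some wells will not amplify. Triplicates reduce this error only partly, while dropping failed wells or assigning them Ct 40 introduces bias.

A twofold difference is just one cycle. With about 11 lambs per group and a ΔCt standard deviation of roughly one cycle, Tukey's test would require a difference of about 1.2 cycles. A non-significant result would therefore not show that the strategies are equally injurious. Because both transcripts share the denominator, its errors will also move EGR1 and IL1B together, so their agreement would not be independent confirmation. Expressing results relative to fetal controls removes none of this scatter.

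A ribosomal protein transcript should be abundant in this much RNA, so the late Ct suggests a poorly matched assay, degraded RNA or inefficient reverse transcription. Before running the study samples, we will check RNA integrity and amplification efficiency, then select two or three references that amplify at roughly Ct 18–28 and are stable across strategies and regions. Normalised to their geometric mean, the twofold difference should be detectable.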